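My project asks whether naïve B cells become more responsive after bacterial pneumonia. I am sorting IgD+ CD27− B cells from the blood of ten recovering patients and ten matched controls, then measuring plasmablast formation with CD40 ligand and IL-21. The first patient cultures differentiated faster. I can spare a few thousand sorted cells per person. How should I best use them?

Ordinarily you would recheck their staining, but identical markers cannot expose memory cells resembling naïve ones. Instead, sequence everyone's receptors, count mutations per sequence, and compare heavily mutated or switched fractions between groups. Adjust for any imbalance before claiming greater responsiveness.

Computational CITE-seq gates can contain almost a third memory cells, varying with illness. Fluorescence sorts look inexplicably cleaner, and labs differ, so check yours. Reserve added CD20, CD21 and CD24 gates for proven contamination, since they reduce yield, lack testing beyond computation and leave disease confounding unresolved.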